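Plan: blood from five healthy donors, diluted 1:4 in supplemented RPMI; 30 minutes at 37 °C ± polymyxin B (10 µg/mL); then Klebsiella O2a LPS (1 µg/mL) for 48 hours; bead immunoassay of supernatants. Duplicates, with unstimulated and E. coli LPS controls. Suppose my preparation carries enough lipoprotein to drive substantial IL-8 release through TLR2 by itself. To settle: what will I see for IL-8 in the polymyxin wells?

I'll follow a monocyte through one of these wells. It is diluted into warm medium, still surrounded by its own plasma proteins, and spends thirty minutes with polymyxin B. Could that kill it, so that a fall in IL-8 only looks like neutralization? Polymyxin can damage mammalian membranes, but the monocyte's cholesterol-rich, largely neutral outer leaflet is a poor target, and appreciable toxicity generally takes concentrations several to many times higher than 10 µg/mL. To erase a strong response, it would have to disable most responding cells within the first several hours, which is very unlikely here.

Then the preparation arrives. Polymyxin, at roughly a tenfold excess by mass, binds lipid A and keeps much of it from reaching CD14 and TLR4. The lipoprotein has no lipid A, so the monocyte still detects it through TLR2. Within an hour it has activated NF-κB, and within a few hours it is secreting IL-8. Many neutrophils will die by 48 hours with or without the drug, but the IL-8 already released is fairly stable and remains in the supernatant.

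I also wonder whether some LPS escapes, since 1 µg/mL is far more than this cell needs to respond. That is plausible, and the E. coli LPS wells with polymyxin will give a rough indication. However, any escape would add to the IL-8, so it would not reverse my prediction.

I expect IL-8 in the polymyxin wells to stay substantially above the unstimulated control. It will probably be somewhat lower than without polymyxin, or nearly unchanged if TLR2 alone drives output close to its maximum, while the response to a pure E. coli LPS should fall much further. The remaining IL-8 would therefore not show that your Klebsiella LPS itself resists polymyxin. A TLR2-blocking antibody added alongside polymyxin would confirm the lipoprotein's share.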